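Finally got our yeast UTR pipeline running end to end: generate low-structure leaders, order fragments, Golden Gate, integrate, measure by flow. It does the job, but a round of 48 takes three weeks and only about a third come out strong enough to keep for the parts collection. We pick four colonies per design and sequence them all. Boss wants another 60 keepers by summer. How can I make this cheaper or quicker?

I'd run one big batch and sequence only the winners. At your hit rate, 60 keepers takes about 180 designs, so order around 200 and work in plates.

- Measure two or three colonies per design by flow, then sequence one per keeper. That's about 70 reads instead of 800.
- Before ordering, compare base composition and counts of UCC and ACCAC in your existing winners and losers. Minimizing folding can enrich these C-rich motifs, which may repress yeast translation. If your losers carry more, exclude both in the generator, including at junctions, since a better hit rate means fewer designs to build. Cap C and favor A, keeping A at -3 and excluding upstream AUGs.
- Include variants of your best keepers and native leaders from highly expressed genes.
- Buy short leaders as annealed oligos with Golden Gate overhangs.

If you have a sorter, a pooled library saves more labor, though you'll pick some duplicates.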